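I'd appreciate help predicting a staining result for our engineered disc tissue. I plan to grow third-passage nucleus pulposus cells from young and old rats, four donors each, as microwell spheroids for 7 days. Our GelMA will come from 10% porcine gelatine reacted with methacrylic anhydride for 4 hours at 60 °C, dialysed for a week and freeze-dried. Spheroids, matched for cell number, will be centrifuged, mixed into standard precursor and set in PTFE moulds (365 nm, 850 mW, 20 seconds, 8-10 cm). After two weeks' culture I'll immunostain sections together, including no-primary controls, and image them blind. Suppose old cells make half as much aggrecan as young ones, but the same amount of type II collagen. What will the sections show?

The staining depends on the cells surviving encapsulation and on their matrix staying where it can be detected. For the light exposure, 850 mW over 20 seconds is 17 J. Spread over roughly 10 to 50 square centimetres, that gives about 0.3 to 2 J per square centimetre, within the range ordinarily tolerated at 365 nm. Radical production is brief, and a week of dialysis with water changes should reduce methacrylic acid by orders of magnitude, while leftover anhydride hydrolyses. Distorting a twofold difference would require heavy or strongly age-selective injury, which is unlikely under these conditions.

Retention is the next consideration. Aggrecan fragments can diffuse out of a millimetre-scale gel in hours to days, well within the culture period. Intact aggrecan, however, is hundreds of nanometres long and aggregates on hyaluronan, whereas the gel mesh is roughly tens of nanometres. Much of it should therefore remain in and around the spheroids, along with fibrillar collagen. Similar fractional losses would preserve the difference, and three weeks of total culture is unlikely to bring either group near the matrix content of native tissue.

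The scaffold could also contribute background, since its roughly 50 to 100 mg per millilitre of gelatine far exceeds the newly made collagen. However, ordinary porcine gelatine is mainly denatured type I collagen, which a type II-specific antibody should largely ignore. No-primary controls cannot test that cross-reaction, but it would be evident as uniform staining of gel far from any cells.

The sections should show visibly weaker aggrecan staining in the old-donor constructs and similar type II collagen staining in both groups, with both concentrated within and just around the spheroids. The aggrecan intensity need not be exactly half, because antibody access and detection are not strictly linear, but the direction should be clear at matched, unsaturated imaging settings.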